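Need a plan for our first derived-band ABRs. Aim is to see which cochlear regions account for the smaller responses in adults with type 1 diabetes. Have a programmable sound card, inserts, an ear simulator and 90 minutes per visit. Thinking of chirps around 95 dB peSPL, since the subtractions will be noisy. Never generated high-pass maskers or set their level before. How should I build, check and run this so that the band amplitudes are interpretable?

Start with clicks at 95 dB peSPL. Chirps complicate band timing and, this loud, can shrink basal bands, especially with pink spectra, probably by staggering the base's responses to low and high frequencies. If you want chirps, pilot them against matched clicks, band by band.

Mix pink noise into the same insert, and raise it until it just abolishes the ABR in pilot listeners.

High-pass that noise at 8, 4, 2, 1 and 0.5 kHz, at 96 dB/octave or steeper. Don't renormalise, because passband spectrum level must stay fixed. Check slopes, distortion, insert bandwidth and total noise dose in the simulator.

Interleave unmasked and masked blocks, collecting about 8,000 sweeps each at 21 per second, roughly 40 minutes altogether. Subtract successive conditions, checking that wave V gets later in lower bands. If they're noisy, merge neighbours.

Confirm complete masking in each participant, and record glucose and extended high-frequency thresholds. Compare with controls matched for age and sex.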